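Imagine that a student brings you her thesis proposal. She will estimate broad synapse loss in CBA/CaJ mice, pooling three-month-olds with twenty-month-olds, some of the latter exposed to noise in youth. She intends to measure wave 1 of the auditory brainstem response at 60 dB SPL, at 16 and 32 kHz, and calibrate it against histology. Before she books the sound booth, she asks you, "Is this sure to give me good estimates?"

Tell her she has chosen well. In such mice, the 60 dB amplitude is a better predictor than the traditional 80 dB one, by about half a synapse per inner hair cell. Will it get every ear right? No, she should still expect errors of around two synapses per cell. So have her use 5 ms tone pips, average 512 trials free of artifacts, and test her equation on animals it wasn't fitted to. She should report that error alongside her estimates, and go ahead and book the booth for 60 dB.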